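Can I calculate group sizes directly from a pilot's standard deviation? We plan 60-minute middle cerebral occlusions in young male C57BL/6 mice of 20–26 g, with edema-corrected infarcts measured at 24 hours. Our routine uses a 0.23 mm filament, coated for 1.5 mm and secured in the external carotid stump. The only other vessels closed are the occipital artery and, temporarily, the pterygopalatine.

Swelling is the usual worry, but you already correct for it.

I would also ask whether the procedure removes anything besides its target, since two losses can masquerade as one large one. Shortening a protein's 14-3-3 binding tail, for instance, impairs phosphorylation as well as affinity. In these mice, closing the common carotid can cut posterior cerebral flow too, doubling some lesions and distorting the variance.

That needs a closed carotid or a long coating, and you have neither. With the pterygopalatine tied, yours are the conditions under which infarcts should stay confined. Experience varies among laboratories, so confirm their location as you read the pilot sections. Then put your standard deviation into an ordinary power calculation, with no allowance for a second population.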